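Can a cleanup step invent protein variants? Histones collected from basic buffer by acetone precipitation can show additional mass peaks that look biological. Base probably converts the solvent into substances that attach to protein. The broader hazard is that handling creates forms which are later counted as properties of the specimen.

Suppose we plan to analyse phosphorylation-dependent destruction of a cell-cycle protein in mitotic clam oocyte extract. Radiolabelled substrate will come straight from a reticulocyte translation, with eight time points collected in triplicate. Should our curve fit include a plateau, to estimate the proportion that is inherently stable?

That parameter would inherit any chemistry done while the substrate was prepared. Lysate stands where acetone stood, with kinases adding phosphates instead of solvent products. For one muscle factor in frog extract, this early phosphorylation accelerates conversion to a hyperphosphorylated, degradation-resistant form. Clam extract might do likewise, inflating the supposedly inherent plateau.

Histone workers can change precipitants, but changing translation systems is no assured cure. Instead, expose part of the translation to alkaline phosphatase beads for 30 minutes at 37°C. Clear the beads with a desalting spin column, desalt an untreated portion too, and assay both in the same extract. Fit their summed band signals separately, allowing each a plateau. If treatment lowers it, report that the untreated value partly reflects substrate preparation.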